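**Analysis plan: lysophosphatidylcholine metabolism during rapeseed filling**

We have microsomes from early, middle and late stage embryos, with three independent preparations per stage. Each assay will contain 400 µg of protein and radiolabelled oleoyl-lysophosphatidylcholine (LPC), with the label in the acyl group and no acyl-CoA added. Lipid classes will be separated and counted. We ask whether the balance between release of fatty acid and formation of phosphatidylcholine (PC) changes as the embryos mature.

**Dosing.** We will first quantify each preparation's native LPC by TLC and methyl ester gas chromatography with an internal standard. Multiplying nmol/mg by 0.4 gives E, the nmol per tube. The addition, A, will equal E. One generous dose for all stages could push products towards fatty acid, and might overload some stages more than others, imitating a developmental trend.

**Primary outcome.** Across 15 minutes at 30 °C, we will calculate T/(T + H), where H is fatty acid radioactivity and T is radioactivity in PC plus diacylglycerol. Diacylglycerol probably derives from newly made PC, so omitting it would understate transacylation.

**Amounts.** We will estimate nmol of PC as T/(2S), with S equal to stock specific activity × A/(A + E). This assumes that native and added LPC behave as one pool. Uncorrected values would be about twofold too low.

**Sensitivity.** Because the dose at which products shift has not been established, every stage will also receive 0.5E, 2E and 5E. We will report any dose dependence and restrict our conclusions to partitioning in vitro.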